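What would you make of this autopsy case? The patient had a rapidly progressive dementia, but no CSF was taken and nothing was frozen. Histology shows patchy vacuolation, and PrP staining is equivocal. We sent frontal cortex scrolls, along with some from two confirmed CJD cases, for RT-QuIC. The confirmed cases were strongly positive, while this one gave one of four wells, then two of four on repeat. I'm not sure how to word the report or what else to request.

I would report this as inconclusive, with prion disease neither confirmed nor excluded. Two of four wells meets many laboratories' threshold, but criteria for CSF or frozen brain may not transfer to paraffin tissue, and your two runs should be judged together as three of eight.

There are three main possibilities:

- Seeding may be real but weak because of prolonged fixation, formic acid treatment, sampling or subtype, such as sporadic fatal insomnia or variably protease-sensitive prionopathy.
- The confirmed cases may have contaminated it during cutting or extraction, which retesting the same extract cannot exclude.
- The reactions may be nonspecific, particularly if they were late and negative paraffin controls also reacted. Concentrated paraffin homogenate (10^-2 to 10^-3 of tissue) can give stray positive wells, though this varies between laboratories.

Ask for the curves, dilution, control results and cutting order. Then request fresh scrolls from cortex, striatum, thalamus and cerebellum, cut on a prion-free microtome alongside negative blocks, with one new blade to trim away each block's face and another to take the sample. Have them called at one dilution validated against many matched negatives, for which 10^-4 of tissue (1:1,000 of a 10% homogenate) is a reasonable starting point. Reproducible seeding there with clean controls would strongly support prion disease. Reactivity only at higher concentrations could be weak disease or spurious, and needs confirmation by another method.

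I would also refer the case to your national prion centre for repeat immunohistochemistry, PET blot if available, and PRNP sequencing with family consent, ideally from any stored blood. Meanwhile, look for Lewy body disease, Alzheimer's disease, hypoxic injury and encephalitis.

The provisional report could read: "Patchy vacuolation with equivocal PrP immunostaining. RT-QuIC on paraffin-embedded frontal cortex showed low-level reactivity (1/4 wells, then 2/4) of uncertain significance. Prion disease is neither confirmed nor excluded. A supplementary report will follow specialist review."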